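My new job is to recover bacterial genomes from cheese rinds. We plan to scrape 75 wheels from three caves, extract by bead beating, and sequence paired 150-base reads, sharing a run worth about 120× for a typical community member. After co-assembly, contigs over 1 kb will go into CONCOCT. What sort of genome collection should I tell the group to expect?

The total sounds generous, but the clustering step receives it in 75 pieces. Whenever a fixed number of observations is divided that finely, chance makes up more of each piece. Adding a constant and taking logarithms doesn't cure this, because near zero the values largely reflect luck and the constant chosen.

Each wheel gets 1.6×, and minor species get less. CONCOCT performs just that transformation and then fits Gaussian clusters, so short contigs from one organism may scatter or join another's. I suspect we'd get a respectable assembly but incomplete or mixed bins, and might decide that a minor species lacks genes we had merely misfiled.

I can't promise that outcome, since other labs' experience is mixed and rinds may behave differently. Before ordering libraries, I'll simulate a rind community at 120×, divided among 5, 10, 20, 40 and 80 samples, and score CONCOCT's precision, recall and adjusted Rand index.

A coverage-based binner can do better with fewer, deeper samples. If the simulation agrees, I'll propose 10–20 contrasting wheels at 6–12× as a starting point, keeping a separate coverage column for each even though we co-assemble.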